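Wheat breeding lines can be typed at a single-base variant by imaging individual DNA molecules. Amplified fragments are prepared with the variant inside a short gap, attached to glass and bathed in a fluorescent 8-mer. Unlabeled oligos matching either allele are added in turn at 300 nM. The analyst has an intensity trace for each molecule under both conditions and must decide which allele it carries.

Measure how long each event lasts as well as how often events occur. The matching oligo can markedly shorten probe residence even without a designed toehold, so counting arrivals alone throws away useful contrast. On known lines, titrate matched and mismatched oligos separately over 0–600 nM, fitting dwell time and frequency at every level. Select the concentration that separates them best, then call the allele whose oligo leaves fewer localizations, a measure combining both effects. Shortening has not appeared consistently across laboratories, so verify it in these controls and assume blocking alone if residence is unchanged.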